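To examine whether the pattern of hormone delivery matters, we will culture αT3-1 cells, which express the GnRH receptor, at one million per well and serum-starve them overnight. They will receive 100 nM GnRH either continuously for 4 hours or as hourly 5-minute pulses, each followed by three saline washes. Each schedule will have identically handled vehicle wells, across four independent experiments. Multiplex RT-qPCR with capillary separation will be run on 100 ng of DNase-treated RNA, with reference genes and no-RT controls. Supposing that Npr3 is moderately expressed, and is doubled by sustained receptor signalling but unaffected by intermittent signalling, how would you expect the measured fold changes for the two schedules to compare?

Each schedule is compared with its own vehicle wells, so any effect of serum starvation, medium changes or repeated washing should largely cancel in the fold change. The pulsed cells see GnRH for about 20 minutes in total, against 240 minutes for the continuous group. Native GnRH dissociates from its receptor fairly quickly, and three washes should leave little behind, so the two schedules will deliver distinctly different signals.

A flat result with pulses might prompt the question of whether the cells were stimulated at all, or whether the assay could register induction. Either explanation would need unresponsive cells, inactive peptide or an insensitive measurement. However, the continuous wells use the same cells, hormone and assay, so their response checks all three. The pulses are also adequate in themselves, because 100 nM is a near-saturating concentration and this receptor triggers calcium release within seconds and ERK activation within minutes. A moderately expressed transcript in 100 ng of RNA should lie comfortably within the measurable range, and four independent experiments with reference gene normalisation should ordinarily resolve a twofold change.

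The measurements should therefore follow the supposed biology. Continuous GnRH should give about a twofold increase in Npr3 over its vehicle control, while pulsed GnRH should give a fold change close to one.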